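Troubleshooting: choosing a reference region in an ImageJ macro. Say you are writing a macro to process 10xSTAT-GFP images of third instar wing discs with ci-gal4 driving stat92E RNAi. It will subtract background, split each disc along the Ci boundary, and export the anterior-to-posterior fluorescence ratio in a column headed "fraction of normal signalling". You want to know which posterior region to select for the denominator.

Take the denominator from separate discs. Anterior stat92E RNAi releases the pathway's restraint on its ligand, Unpaired, raising posterior signalling enough to induce ectopic wing. Dividing by that tissue overstates the knockdown.

Image driver-only discs, raised in parallel, at identical settings. Make the macro export each compartment's intensity, then calculate anterior/control anterior and posterior/control posterior using the control means. For anterior inhibition without ectopic wing, use ci-gal4 with UAS-domeΔCYT at 25 °C and confirm that anterior GFP falls. Replace the single ratio column with the two control-normalized columns.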